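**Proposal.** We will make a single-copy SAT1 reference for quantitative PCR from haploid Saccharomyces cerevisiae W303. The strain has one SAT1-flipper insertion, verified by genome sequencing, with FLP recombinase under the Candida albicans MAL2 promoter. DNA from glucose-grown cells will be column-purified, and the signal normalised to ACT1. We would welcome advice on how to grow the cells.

**Review.** Most readers will ask about extra insertions, but the sequencing answers that. I am more concerned that the reference sequence lies within an element that can delete itself, with only gene regulation preventing it. An inhibited component can keep enough activity to change an outcome. Fibroblasts in which large T protein supposedly disables p53 still induce that regulator's targets under prolonged, severe DNA damage, probably because the inhibition is incomplete.

Glucose is a similarly imperfect restraint on this promoter in S. cerevisiae, so FLP probably removes SAT1 from some cells as they grow. Drug-free culture could then give a standard with less than one copy per genome, inflating every estimate made against it.

Adding nourseothricin to the broth is a poor fix, because strains with this cassette grow badly in it, despite growing on selective agar. Specify YPD plates with 10 or 75 µg/mL nourseothricin, at a dose shown to stop the parent. Grow several patches for one to two days at 28–30 °C and scrape them into water. Since mixed populations also pass junction PCR, check the DNA with flanking primers for the shorter excision product before accepting it as a standard.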